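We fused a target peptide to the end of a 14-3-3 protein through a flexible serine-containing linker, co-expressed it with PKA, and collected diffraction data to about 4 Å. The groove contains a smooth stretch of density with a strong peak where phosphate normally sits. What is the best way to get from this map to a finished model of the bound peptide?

Such density arises from whichever phosphorylated segment binds. PKA can apparently modify a linker serine with arginines downstream, which may bind backwards, so copying a known complex could misassign it.

Using peptide-free maps, trace from the conserved C-terminal tryptophan, considering symmetry mates, and count residues to the phosphate. A continuous path too short for your motif points to the linker. Refine each feasible site in both directions, and report ties as ambiguous.

Evidence for reversal is thin, so check whether a linker without serine or threonine changes the density. Use such linkers in future.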